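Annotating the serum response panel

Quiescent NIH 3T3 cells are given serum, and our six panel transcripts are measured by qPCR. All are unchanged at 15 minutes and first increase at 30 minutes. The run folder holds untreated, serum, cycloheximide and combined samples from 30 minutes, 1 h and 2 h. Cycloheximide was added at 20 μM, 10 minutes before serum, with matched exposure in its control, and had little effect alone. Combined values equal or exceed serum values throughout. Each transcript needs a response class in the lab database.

Marking these transcripts "unresolved" out of reflex would discard a sound answer. That label belongs to experiments in which resistance is seen only well after induction begins, when continued RNA accumulation under cycloheximide may have erased an initial deficit. Here the inhibitor was tested at 30 minutes, just as the transcripts first increased. Proceed with the standard analysis.

1. Match each transcript's onset to its earliest inhibitor sample. Both are at 30 minutes for this panel, which is the main reason the result can be trusted.
2. Express the untreated (U), serum (S), cycloheximide (C) and combined (B) measurements as normalized linear amounts. Subtracting Ct values would give log ratios, which do not suit the formula.
3. Keep the times at which serum produces significant induction. A transient transcript may be back near baseline by 2 h, leaving no meaningful response to inhibit.
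4. Find the fraction lost with 1 − (B − U)/(S − U). Because B is at least as high as S, it will be zero or negative.
5. Cross-check with 1 − (B − C)/(S − U) to allow for an additive drug effect, and note any changed call. With C close to U, the two should agree.
6. Apply the usual working limits. Inhibition below 20% from onset means immediate early. An early value of 20–80% would mean probable second phase, and one over 80% without a drug-only effect would mean clear second phase. This panel falls in the first category.
7. File a plot of the four conditions over time, so that readers can see that the combined curve never lags. Higher values with the drug represent superinduction, which is common in this class.
8. Enter all six as "immediate early, cycloheximide-resistant from onset at 30 minutes." Include the cell line and stimulus, because the assignment applies to those conditions. No additional harvest is required.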